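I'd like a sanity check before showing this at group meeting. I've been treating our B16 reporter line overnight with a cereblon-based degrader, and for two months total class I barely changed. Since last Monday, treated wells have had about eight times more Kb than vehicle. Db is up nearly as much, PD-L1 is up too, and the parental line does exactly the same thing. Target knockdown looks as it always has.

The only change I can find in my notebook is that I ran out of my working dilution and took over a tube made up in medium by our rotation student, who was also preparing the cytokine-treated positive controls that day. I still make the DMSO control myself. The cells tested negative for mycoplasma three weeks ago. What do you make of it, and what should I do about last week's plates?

My best bet is that the inherited tube contains interferon, probably IFN-gamma from the positive controls. B16 cells have low baseline class I and respond to it with exactly this rise in Kb, Db and PD-L1. The parental response shows that your reporter is not required, and your DMSO control would have escaped because you make it separately. Normal knockdown suggests the degrader is present and working.

Less likely, the tube has the wrong degrader concentration or another contaminant, such as microbial material. Mycoplasma or a change in the cells fits poorly, since the vehicle wells are unaffected.

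Stop using the tube for experiments, but keep it. On one overnight plate of parental cells, compare vehicle, the suspect tube, a fresh dilution from your DMSO stock in fresh medium, and IFN-gamma at about 10 ng/mL. Run the suspect tube and IFN-gamma with and without 1 µM ruxolitinib. If only those two induce, and ruxolitinib blocks both, you have your practical answer. An IFN-gamma neutralizing antibody would identify the cytokine, and phospho-STAT1 after 30 minutes gives a same-day check. If the fresh dilution also induces, try a new compound aliquot or lot and new medium. Ask the student how the tube was made, too, as a shared tip or a bottle of spiked medium would explain it.

Exclude every experiment that used that tube from your presentation analysis and repeat it, keeping the data labeled with the reason. Normalizing to Kb or Db will not rescue those plates, because interferon also changes peptide processing and transport. The knockdown results are reassuring, but I would repeat those alongside. Your previous two months of data still stand.

At group meeting, show the earlier results, and mention last week as suspected cytokine carryover with a test under way. From now on, make degrader and vehicle dilutions fresh from the same bottle of medium, and handle cytokines last.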